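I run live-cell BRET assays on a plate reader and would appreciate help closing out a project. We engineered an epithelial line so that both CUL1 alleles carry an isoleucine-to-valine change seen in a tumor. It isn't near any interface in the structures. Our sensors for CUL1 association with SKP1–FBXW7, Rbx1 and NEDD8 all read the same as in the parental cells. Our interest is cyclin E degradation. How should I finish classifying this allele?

Most people would repeat the three sensor readings and declare the allele harmless. However, all three could stay normal with cyclin E degradation badly impaired, because the scaffold may affect how well FBXW7 captures it. Support for such effects is slim and comes from a different cullin, so let your own cells settle it.

Your priority is a new BRET pair, FBXW7 with cyclin E. Read it in parental and edited cells at matched donor and acceptor levels. Add a proteasome inhibitor briefly beforehand, because surplus cyclin E could conceal weaker binding. Use degron-mutant cyclin E to define the background. A reduced corrected signal in edited cells suggests faulty recruitment, which you should confirm by pulldown because BRET also depends on geometry.

Next, deplete CUL1 and FBXW7 one at a time, and separately inhibit the degron kinase GSK3. Include parental cells and other wild-type lines, and verify each treatment. Endogenous cyclin E should climb wherever the pathway operates. A flat response confined to edited cells suggests that it has already failed.

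Finish with half-life, ubiquitination and mRNA measurements, and see whether correcting the allele reverses any defect.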